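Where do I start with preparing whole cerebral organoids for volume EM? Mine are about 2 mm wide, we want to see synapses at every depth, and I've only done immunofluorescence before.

Start with the Hua 2015 large-block staining protocol, lengthened for 2 mm, and involve your EM facility now, since osmium and uranyl acetate require training. If they have a protocol validated for similar 2 mm samples, follow that in full. Use fresh organoids, because immunofluorescence detergents destroy membranes.

I would pilot these conditions on three:

- Fix in 2.5% glutaraldehyde and 2% paraformaldehyde in 0.1 M cacodylate with 2 mM calcium chloride for two hours at room temperature, then 48 hours cold. Remove Matrigel where possible.
- Rinse, then give 2% buffered osmium for about six hours, followed by 2.5% buffered ferrocyanide for 6, 12 or 22 hours, one organoid each, at room temperature. Brain blocks this size can stain well with 17 to 22 hours of ferrocyanide followed by more osmium, but organoids may differ.
- Follow with 1% thiocarbohydrazide for an hour, 2% osmium for three hours, 1% uranyl acetate overnight and lead aspartate for two hours, washing thoroughly in water before each.
- Dehydrate through ethanol and acetone, infiltrate with epoxy over three to four days, and cure at 60 °C for 48 hours.

Cut each through its middle and check edge and center for crisp membranes and synaptic vesicles. Faint central membranes call for longer staining, or 300 µm vibratome slices. A washed-out rim suggests too long in ferrocyanide, which can remove osmium. Central debris suggests necrosis, which is common at this size, so first immunostain a sibling for synaptic and cell death markers.

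Imaging an entire organoid at synaptic resolution approaches a petabyte or more, so use micro-CT to choose small volumes at several depths.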